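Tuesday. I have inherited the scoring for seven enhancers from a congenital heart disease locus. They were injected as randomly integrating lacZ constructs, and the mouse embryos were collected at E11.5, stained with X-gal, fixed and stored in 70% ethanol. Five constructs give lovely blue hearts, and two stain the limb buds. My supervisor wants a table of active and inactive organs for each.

I can't fill in the liver column from the outside. That organ is blood-coloured and tucked under the heart, which probably explains why its stain can go unnoticed. Cutting only the doubtful specimens would leave my prettiest ones unchecked. Seven is manageable, so I'll photograph everything and section every construct, starting with the cardiac five.

My histology request must say "no xylene", or I could dissolve what I'm looking for. I'll specify 20 minutes each in 80%, 95% and three lots of absolute ethanol, followed by 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. I'd like xylene-free dewaxing and mounting too.

I need 5 µm sections through both organs, imaged plain and with haematoxylin and eosin, alongside a nontransgenic control. First I'll check that the original staining survived. Then I'll look for blue within liver cells, erythroblasts included, on two or more sections. Three independent embryos must agree.

The table will give positive/scorable counts and how I looked. Any apparently negative liver left uncut gets "not detected in whole mount".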